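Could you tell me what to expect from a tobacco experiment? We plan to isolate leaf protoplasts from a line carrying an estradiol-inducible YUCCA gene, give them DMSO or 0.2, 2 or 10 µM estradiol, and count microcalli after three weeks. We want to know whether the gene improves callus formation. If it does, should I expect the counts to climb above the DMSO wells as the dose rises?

Add wild-type tobacco protoplasts and treat them identically at every dose, including zero. Without them, a flat or falling curve cannot tell you whether the gene helps.

Counts need not climb even for a helpful gene. In Arabidopsis, XVE-YUC1 mesophyll protoplasts form callus more often than wild type with no estradiol at all, probably because leaky expression provides a small, useful amount of auxin. They stay ahead at a low dose and lose the advantage at high doses. Judged against their own vehicle wells, they could make the gene look inactive or inhibitory. For tobacco, treat that pattern as a risk to check, since neither the gain nor the helpful dose can be assumed to transfer.

Plate both genotypes at one density, with untreated wells, vehicle wells and your three doses, and equalize DMSO across treated wells. In the vehicle cultures, also measure transcript with transgene-specific primers. Extra callus together with transcript fits a leak, which you should confirm in an independent line. If the uninduced line differs from wild type, report every dose against its matching wild-type wells.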